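Dye assays are meant to tell oceanographers how much of each surfactant class seawater contains. Combining the extracts from two cartridges, however, lets negatively charged molecules conceal positively charged ones, probably by binding them before the dye can. Separate assays reduce the interference.

An enzyme assay for oxidised glutathione in blood also reads low when samples have been extracted with ethyl acetate, probably because residual solvent inhibits the enzyme. Untreated standards look normal. Both methods lose signal to something delivered alongside the analyte.

Exercise.

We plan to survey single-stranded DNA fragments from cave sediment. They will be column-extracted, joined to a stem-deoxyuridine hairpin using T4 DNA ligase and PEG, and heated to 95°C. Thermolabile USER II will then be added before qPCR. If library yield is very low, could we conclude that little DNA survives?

Solution. We could not yet. The initial extraction cannot remove what ligation adds afterwards, and that mixture accompanies the DNA just as solvent accompanies glutathione. If it hinders hairpin opening, surviving DNA will be underestimated.

With cDNA, USER II opens roughly 10% of ligated product in such a mixture, despite cutting nearly all free adapter in ligation buffer. The cause is unknown, and the effect on sediment libraries is only suspected. Cleanup gives cDNA about 86% cleavage for about 9% loss, though trace material may fare worse.

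Keep the stem position, which cleaves better than the loop. Column-purify after ligation, then digest in fresh CutSmart with 2 U for 15 minutes at 37°C. To check, compare gel cleavage of a ligated mimic with and without cleanup. If the mixture interferes, the purified portion should lose much more of its intact band.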